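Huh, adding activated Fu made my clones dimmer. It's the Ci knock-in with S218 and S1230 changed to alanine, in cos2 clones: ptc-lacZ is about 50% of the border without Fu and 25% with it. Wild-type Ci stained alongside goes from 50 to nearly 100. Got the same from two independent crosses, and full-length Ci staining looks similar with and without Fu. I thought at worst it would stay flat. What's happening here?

Most likely it's the combination of missing Fu sites and missing Cos2. Without Cos2, activated Fu still stimulates wild-type Ci, but often inhibits Ci that lacks sites such as S218 and S1230. Cos2 probably helps Fu activate Ci through the remaining sites, so losing both exposes an inhibitory effect whose cause isn't known. Two crosses and a working wild-type control make the result worth believing, and similar full-length Ci staining points to lower activity per molecule.

First spend an hour on the denominator. If Fu is expressed throughout the disc, it could strengthen the border stripe and lower your ratio without changing the clones. Compare background-subtracted clone and border intensities separately, using discs imaged at identical settings. If only the border changed, normalise to wild-type discs stained in the same tube.

The most useful next cross puts Cos2 back. Compare smo clones with smo cos2 clones, each with and without Fu, and expect the drop only without Cos2. Also compare the variant's border stripe with and without Fu kinase activity, because it may respond well to normal signalling even if it barely responds in clones.

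As for mechanism, Fu may phosphorylate other sites, on Ci or a partner such as Su(fu), with a net inhibitory effect. Alternatively, excess Fu protein, especially if membrane-tethered, may hold Ci in the cytoplasm or tie up something it needs. Try a kinase-dead version of the same Fu construct, expressed at a similar level. Continued suppression favours binding or titration, whereas a return to 50% implicates kinase activity. Nuclear versus cytoplasmic Ci in single sections is worth a look too, since total staining would miss a shift.

You could also repeat the comparison in a Su(fu) null background. If the drop disappears, it probably works through Su(fu), although the baseline will rise, so make sure the reporter still has room to move. If it persists and needs kinase activity, move on to mutating other candidate Fu sites in the double alanine protein.

Very high pathway activity can also lower ptc-lacZ by inducing anterior Engrailed. That is less likely here, because Engrailed should reduce Ci too, but it is easy to add the antibody to your next stain. Include the double mutant without Fu in every batch.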